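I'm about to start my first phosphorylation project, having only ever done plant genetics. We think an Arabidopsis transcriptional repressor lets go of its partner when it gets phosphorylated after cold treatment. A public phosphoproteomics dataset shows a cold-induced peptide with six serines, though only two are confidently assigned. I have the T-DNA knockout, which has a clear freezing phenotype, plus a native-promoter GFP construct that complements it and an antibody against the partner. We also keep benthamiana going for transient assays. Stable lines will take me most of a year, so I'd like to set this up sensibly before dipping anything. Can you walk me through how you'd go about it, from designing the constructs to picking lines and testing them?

I'd screen constructs in benthamiana before dipping.

- From your complementing construct, make 2A and 2D at the confident sites, plus 6A and overlapping triples because assignments can be wrong. Aspartate doesn't always mimic phosphate.
- Compare partner co-IP against wild type, warm and after 15 to 120 minutes at 4°C, with phosphatase inhibitors. Confirm phosphorylation using Phos-tag gels with a phosphatase-treated control.
- Check that alanine mutants bind normally when warm, since substitutions alone can weaken binding and mimic release. The 6A could therefore look normal even if phosphorylation matters.
- Dip the knockout with wild type, 2A, 2D, 6A and any triple that resists release better, all at once. Waiting for the 6A result could cost another year.
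- From about 20 T1s each, keep three single-locus lines with matched protein levels and nuclear GFP.
- Test co-IP and target genes in T2, then freezing in homozygous T3s, with and without acclimation. Your model predicts that alanine mutants with intact binding stay bound in cold.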